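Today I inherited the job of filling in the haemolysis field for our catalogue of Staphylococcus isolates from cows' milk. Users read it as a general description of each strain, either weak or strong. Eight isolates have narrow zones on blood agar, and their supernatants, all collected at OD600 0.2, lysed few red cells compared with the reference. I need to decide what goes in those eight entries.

These supernatants only tell me about thin cultures. In Brachyspira hyodysenteriae, some strains that look weak on plates and in early broth match strong ones at higher density. I cannot assume that for these staphylococci, but I can check. I will pick early and later harvests from growth curves and assay independent cultures at both, with matched strong and weak controls. Only isolates clearly below the strong reference at both get entered as weak. Those that catch up become strong, with a note on density dependence. For now, I will enter unresolved.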